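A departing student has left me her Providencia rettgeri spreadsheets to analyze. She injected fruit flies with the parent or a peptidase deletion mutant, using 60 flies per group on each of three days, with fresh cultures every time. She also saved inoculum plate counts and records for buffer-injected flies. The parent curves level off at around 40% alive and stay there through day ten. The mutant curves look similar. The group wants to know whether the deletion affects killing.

My first question about similar curves is whether a weaker strain had any chance to look weaker. If the parent kills every fly, the dose may be so overwhelming that a mild impairment changes nothing visible. I would then dilute until a few flies survived and compare again. Here, around 40% already survive the parent, and the plateau shows that they are not simply about to die. The assay is not saturated, and a lower dose is unlikely to help. I can analyze what she left.

First, I will compare the plate counts for the two strains on each day. Unequal inocula could create a difference or cancel a real one.

Second, I will look at the buffer controls to make sure that wounding and handling caused little mortality.

Third, I will give each fly a row containing its strain, experiment, last observation time and fate. Flies alive on day ten are censored then, and any escapees are censored when last seen.

Fourth, I will draw Kaplan–Meier curves for each experiment, keeping the mutant beside the parent injected that day. This will show whether one unusual run is shaping the overall picture.

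Fifth, I will run a log-rank test stratified by experiment. I will report the timing of deaths and final survival with confidence intervals, because a strain can kill later without killing fewer flies, and readers need to see how large a difference remains plausible.

Finally, I will write the conclusion. If the test finds nothing, I will say that no difference was detected after injection at this dose, making no claim about infection by feeding. If a reproducible difference emerges, I will suggest restoring the gene to check that the deletion is responsible. I do not need any new injections to start this analysis.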